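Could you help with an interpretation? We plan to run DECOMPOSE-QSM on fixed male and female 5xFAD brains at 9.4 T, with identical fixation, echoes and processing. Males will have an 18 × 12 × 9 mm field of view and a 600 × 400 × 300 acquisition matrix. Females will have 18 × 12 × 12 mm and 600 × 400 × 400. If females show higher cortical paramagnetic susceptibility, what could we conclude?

Your groups are sampled on different grids, which can matter when the sources are about as small as a voxel. Bigger voxels blend such sources with their surroundings and can change how a fit divides the signal. In fixed amyloid cortex, going from 30 to 90 µm raises the paramagnetic mean while lowering the diamagnetic magnitude, probably because small plaques are diluted and their fields poorly sampled.

To create a false excess in females, though, that effect needs their voxels to be larger. Divide each field of view by its matrix and you get 30 µm on every axis in both sexes.

Compare the regional means as usual, with the animal as the unit. A clear difference would support a larger paramagnetic contribution in female cortex, consistent with more iron, although the component isn't specific to it.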